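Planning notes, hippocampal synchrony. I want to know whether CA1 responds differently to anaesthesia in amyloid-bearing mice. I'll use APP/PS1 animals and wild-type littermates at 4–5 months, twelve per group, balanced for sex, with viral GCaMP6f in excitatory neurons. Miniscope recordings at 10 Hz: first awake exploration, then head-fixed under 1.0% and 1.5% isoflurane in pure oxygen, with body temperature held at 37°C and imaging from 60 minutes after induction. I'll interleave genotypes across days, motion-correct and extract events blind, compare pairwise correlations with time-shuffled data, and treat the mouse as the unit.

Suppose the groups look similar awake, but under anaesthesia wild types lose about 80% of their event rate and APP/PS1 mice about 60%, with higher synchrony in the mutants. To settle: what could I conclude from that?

Starting from similar awake rates, the mutants would retain about 40% of their activity and the wild types about 20%, a roughly twofold difference under anaesthesia.

Could the mutants simply be receiving less anaesthetic because they breathe or take it up differently? Ventilation and circulation mainly affect how quickly the brain approaches the inspired concentration. Isoflurane is fairly insoluble in blood, and the brain follows the lungs within minutes, so by an hour exposure should be near its plateau in both groups. A substantial remaining gap would need a large, sustained difference in ventilation, which there is little reason to expect in young adult littermates at the same temperature. Recording at two concentrations also shows how the genotype gap compares with a sizeable change in dose. Unequal delivery is therefore an unlikely explanation. If the mutant brain is less suppressed by the same exposure, that is the kind of altered response I set out to measure.

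More events produce more chance coincidences, but shuffling that preserves each cell's event count estimates that contribution. The synchrony result is therefore the excess correlation over each mouse's own shuffled data. Head fixation and oxygen are common to both groups, while interleaving and blind extraction protect against day effects and scoring bias. I will test the genotype-by-state interaction across mice and report the effect at each concentration with its confidence interval.

If those comparisons hold, I can conclude that CA1 responds differently to isoflurane in 4–5-month-old APP/PS1 mice. Their excitatory neurons are less strongly suppressed and more synchronous, on the timescale of calcium imaging, than those of their littermates. Anaesthesia reveals a network abnormality that these same measures do not show during awake exploration.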